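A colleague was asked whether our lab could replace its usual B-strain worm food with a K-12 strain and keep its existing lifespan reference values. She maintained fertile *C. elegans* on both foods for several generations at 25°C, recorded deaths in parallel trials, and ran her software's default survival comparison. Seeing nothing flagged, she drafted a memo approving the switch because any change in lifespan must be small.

The memo should wait. Her default, the logrank test, cannot bound a lifespan difference. These diets mainly change early-adult mortality, and later convergence can conceal a mean shift of roughly 15%.

She should add the early-weighted Wilcoxon test, `survdiff(Surv(day, dead) ~ food + strata(trial), data = foods, rho = 1)`, report it as post hoc beside logrank, and confirm it in a new trial. Keeping the old reference mean is justified only if the confidence interval for the difference in Kaplan-Meier means excludes any shift that matters to us.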